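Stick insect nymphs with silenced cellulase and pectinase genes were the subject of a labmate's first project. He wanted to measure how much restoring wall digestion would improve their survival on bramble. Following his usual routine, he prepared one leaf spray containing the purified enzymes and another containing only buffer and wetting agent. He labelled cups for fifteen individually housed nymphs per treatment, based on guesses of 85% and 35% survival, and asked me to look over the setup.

Add a boiled-enzyme spray and a mass-matched albumin spray, I told him, and plan for both to give partial rescue. Nymphs that cannot open bramble cells may be so short of usable protein that the spray itself feeds them. His two treatments would count that nourishment as restored digestion.

The midpoint of his guesses is 60%. To distinguish survival proportions x and y with 80% power at the two-sided 5% level, he needs roughly 7.85 × [x(1−x) + y(1−y)]/(x−y)² nymphs per spray. That means about 46 for 60% against 85%, and 59 for 35% against 60%, so he should prepare around four times as many cups per treatment. He should also try 50% and 70% in the formula and run a pilot, because the effect may differ in stick insects.

All sprays should share the wetting agent, and assays should confirm that the boiled mixture is inactive and the active one works in the spray and gut. In a Cox model, active against boiled will then isolate catalysis, while albumin against buffer will show what protein alone contributes.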